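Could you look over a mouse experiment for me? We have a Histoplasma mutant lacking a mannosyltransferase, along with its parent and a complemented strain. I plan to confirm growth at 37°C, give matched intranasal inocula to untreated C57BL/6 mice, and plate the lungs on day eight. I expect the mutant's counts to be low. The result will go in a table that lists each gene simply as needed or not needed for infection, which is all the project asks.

The usual approach is to confirm growth at 37°C and compare lung burdens, and its weakness is that it cannot tell you why a mutant fails. Some glycosylation mutants grow well at 37°C but barely at 38°C, which healthy mice approach every night. That becomes a problem when someone credits immunity for the failure, especially after rescue by cyclophosphamide, which also cools mice by about 1°C.

Your table asks only whether the gene is needed. A gene that lets the yeast tolerate body heat qualifies just as well as one that protects it from phagocytes, so your design answers the question.

Plate each inoculum to confirm matching viable doses, assign mice to the three strains at random, and harvest all groups on day eight. Subtract the mutant's mean log10 lung count from the parent's, and report the difference with a confidence interval. Do the same for the complemented strain.

Go ahead as planned, and list the gene as needed if the mutant falls clearly short and complementation restores its burden.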